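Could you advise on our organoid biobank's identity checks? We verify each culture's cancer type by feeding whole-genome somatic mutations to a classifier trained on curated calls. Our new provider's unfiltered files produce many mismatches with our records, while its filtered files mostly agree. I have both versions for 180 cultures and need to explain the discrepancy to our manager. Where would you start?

Start by hunting for a single recurring miscall. Blaming overall messiness overlooks how one error, repeated in one context, can steer many cultures towards wrong labels. Find the substitution class most inflated among failed calls across unrelated cancers, and check for neighbouring single-base runs. Drop only those failed calls, rerun the unchanged classifier, and divide the improvement by what complete filtering achieves. You may regain most of the loss with all the other rejects still present. That is unestablished for organoids, so verify it on cultures set aside, and keep filtering fully.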